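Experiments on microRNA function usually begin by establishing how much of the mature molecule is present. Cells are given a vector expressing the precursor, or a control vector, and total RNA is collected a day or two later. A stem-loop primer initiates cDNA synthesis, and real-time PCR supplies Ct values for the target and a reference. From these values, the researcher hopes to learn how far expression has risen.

The customary approach is to skip DNase, trust the primer and hydrolysis probe, and take a silent no-RT control as proof of purity. Its flaw is that these assays can detect precursor-encoding DNA, mostly through a route that requires reverse transcription. Omitting the enzyme therefore hides the very signal being sought. Mass for mass, plasmid can give from about as much signal as RNA from overexpressing cells to hundreds of times more. Genomic DNA is far weaker.

An informative control keeps the reverse transcriptase and removes the DNA. Divide the RNA into two 5 µg portions, each in 20 µL of DNase buffer with RNase inhibitor, and add 4 units of DNase I to one. Incubate both for an hour at 37°C, supplement with EDTA to 5 mM, and inactivate at 75°C for 10 minutes. Remeasure and assay 10 ng of each.

Subtract the reference Ct from the target Ct to obtain ΔCt. The undigested value is too high by a factor of roughly 2^(ΔCt digested − ΔCt undigested). Only a handful of assays have been examined, so check each new one and digest by default.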